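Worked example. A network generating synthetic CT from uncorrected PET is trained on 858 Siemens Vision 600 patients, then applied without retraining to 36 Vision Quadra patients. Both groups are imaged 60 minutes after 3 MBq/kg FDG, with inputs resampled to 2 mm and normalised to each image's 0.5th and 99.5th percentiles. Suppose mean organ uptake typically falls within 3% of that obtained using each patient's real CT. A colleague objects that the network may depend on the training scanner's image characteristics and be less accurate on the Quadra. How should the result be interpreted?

The result shows that the network transfers well to the Quadra for measuring mean organ uptake under this protocol, with errors typically within 3% and no retraining needed.

The colleague's concern would be reasonable before testing, since a network can learn the noise and resolution of its training scanner. For it to undermine this result, however, the accuracy would have to have been measured on the Vision 600 and merely assumed for the Quadra. Here it was measured in 36 Quadra patients, each compared with a reconstruction using their own real CT. That reference does not depend on the network, so any penalty from changing scanners is already included in the 3%.

Good transfer also makes physical sense. The two scanners use essentially the same detector technology, and the dose and uptake time are matched. Resampling gives the inputs a common voxel size, while percentile normalisation removes differences in overall intensity scale. In addition, attenuation correction depends on attenuation summed along each line of response, so small local errors in the synthetic CT tend to have little effect on a whole-organ mean.

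The network might be slightly more accurate on its original scanner, but that would not make the measured Quadra errors any larger. Agreement within 3% is smaller than the usual test–retest variation in FDG uptake, which is roughly 10%, and supports using the synthetic CT for organ-level measurements on the Quadra.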